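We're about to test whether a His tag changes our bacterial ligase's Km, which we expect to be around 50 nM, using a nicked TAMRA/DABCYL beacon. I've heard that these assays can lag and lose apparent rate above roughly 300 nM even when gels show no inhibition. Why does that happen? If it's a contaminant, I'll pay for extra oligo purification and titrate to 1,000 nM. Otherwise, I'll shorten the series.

The cause hasn't been identified. An impurity is one possibility, but the labels might slow ligation, or beacon molecules might quench each other. Extra purification is therefore a gamble, and I'd shorten the series.

Run tagged and untagged enzyme side by side at about 10–225 nM, which reaches over four times your expected Km. Take readings 5 seconds apart and exclude concentrations that lag, since affected points pull Km downward. Don't fit inhibition to any downturn without confirming it by gel on quencher-free substrate. Use ordinary Michaelis–Menten fits and compare the two apparent Km values.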